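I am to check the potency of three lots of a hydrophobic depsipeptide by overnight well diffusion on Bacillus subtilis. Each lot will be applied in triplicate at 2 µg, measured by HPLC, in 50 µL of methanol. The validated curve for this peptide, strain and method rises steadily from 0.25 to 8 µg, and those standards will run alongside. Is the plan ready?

I'm reading activity from the response to a water-repelling compound, and such responses can turn downward when the material is concentrated. With peptides like this, zones can shrink or disappear at high doses, so a strong sample could pass for a weak one.

For that to happen, though, my wells would have to lie beyond the peak. The curve is still climbing at 8 µg, four times my load, and a lot that has lost potency will simply read lower on it.

So the plan is ready. I'll fit squared zone width against log dose for the standards, and interpolate each lot in the ordinary way.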